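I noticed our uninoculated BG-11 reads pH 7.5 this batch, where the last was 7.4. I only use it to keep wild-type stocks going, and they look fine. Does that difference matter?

No, that difference doesn't matter. A shift of 0.1 pH unit is within ordinary meter and batch variation, and both values are fine for BG-11. The medium is only weakly buffered, so growing cells will move its pH much further as they take up carbon dioxide. Use the batch as it is and keep to your usual transfer schedule.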